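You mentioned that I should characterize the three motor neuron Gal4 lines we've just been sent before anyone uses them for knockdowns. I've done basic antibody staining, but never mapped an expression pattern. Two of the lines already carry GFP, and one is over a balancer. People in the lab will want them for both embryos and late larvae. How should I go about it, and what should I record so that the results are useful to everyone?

Cross all three lines to the same reporter and map them with one driver copy, as they will be used for knockdowns. Homozygous stocks can show cells that disappear on outcrossing, and embryonic patterns often change by third instar.

I'd use UAS-mCD8-RFP for axons and terminals, plus a nuclear reporter such as UAS-RedStinger for counts. Red also lets you check the existing GFP independently. Cross about ten reporter virgins to five males at 25°C, and include the reporter alone to detect leakiness. Move the balanced line over a fluorescent balancer so that you can genotype embryos and larvae, since Cy and Sb won't help at those stages.

Examine five to ten animals per stage, from two separate crosses:

- For embryos, collect overnight, dechorionate, fix for 20 minutes in 4% formaldehyde with heptane, and devitellinize in methanol. Stain stages 15 to 16 for the reporter and FasII, since methanol destroys native fluorescence.
- Check first and second instars live to see when cells switch on or off.
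- For wandering larvae, fix fillets with the CNS attached for 20 minutes, and stain for the reporter, HRP and Dlg, adding phalloidin if you have a channel. Identify neurons by target muscle and bouton type, with Ib boutons larger and richer in Dlg than Is.
- Look for expression in sensory neurons, glia, interneurons, muscle, gut and salivary glands, which could confound knockdowns.

Make one shared sheet per line, recording source, full genotype, chromosome, homozygous viability, reporter, copy number, temperature, stage and imaging settings. For each neuron, give its intensity and the fraction of hemisegments labeled in A2 to A5. Link representative stacks, and note where you looked and saw nothing. Image the GFP stocks beside their outcrosses so that people know what difference to expect.

Finally, reporters can persist after Gal4 switches off, so test each line with an RNAi whose target you can stain for before recommending it for late knockdowns.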